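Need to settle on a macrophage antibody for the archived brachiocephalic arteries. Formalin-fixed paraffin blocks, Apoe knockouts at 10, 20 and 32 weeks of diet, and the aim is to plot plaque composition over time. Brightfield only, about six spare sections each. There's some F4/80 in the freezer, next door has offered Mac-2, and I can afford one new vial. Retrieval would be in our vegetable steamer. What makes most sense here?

I'd spend your vial on a rabbit anti-CD68 validated for mouse paraffin. Mac-2 stains well in paraffin, but it labels only some plaque macrophages, and that share tends to fall as lesions advance. It could miss most of them by 32 weeks and give you a false decline. F4/80 is often weak and patchy in paraffin plaques.

1. Titrate on non-study plaque tissue, trying the datasheet dilution and one either side. Include spleen and a no-primary control.

2. Bake the slides for an hour at 60°C to help these tiny sections stay on. Dewax, steam for 20 minutes in preheated pH 6 citrate (or pH 9 buffer if the datasheet specifies it), and cool for 20 minutes.

3. Block with 3% hydrogen peroxide and then serum, incubate with primary overnight at 4°C, and detect with anti-rabbit HRP polymer and DAB. Mix all three time points in each run and keep development time fixed.

4. Use two sections per mouse for CD68, one for smooth muscle actin and one for Movat or picrosirius red, leaving two spare.

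CD68 also labels some smooth muscle derived cells and necrotic debris, which matters most at 32 weeks. Compare it with the actin section, though neither proves cell origin. Score the acellular core separately, and report CD68-positive area in both absolute and percentage terms.

If you only have rat detection, borrow a rabbit kit. Mac-2 is an optional extra on an adjacent spare, reported separately as a macrophage subset. For the usual rat clone M3/38, try 1:500, 1:2,000 and next door's dilution, with mouse-adsorbed anti-rat HRP polymer.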